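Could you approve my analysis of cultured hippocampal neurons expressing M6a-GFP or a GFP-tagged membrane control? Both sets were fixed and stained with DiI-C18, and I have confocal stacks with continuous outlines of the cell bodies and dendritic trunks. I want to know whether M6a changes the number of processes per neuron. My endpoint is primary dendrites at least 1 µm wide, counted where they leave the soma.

Go ahead with the DiI channel. Selective undercounting becomes a concern when the measurement includes induced tubules around 100–200 nm wide, which DiI may fill poorly and fixation may shorten or remove. You are counting thick dendritic trunks at their bases, so losing fine tubules or their tips would not alter your result.

Use GFP to identify transfected neurons, hide the group labels, and apply the same width criterion throughout. Count each trunk once through the stack, then compare the groups using independent cultures as replicates. Your existing images are suitable.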